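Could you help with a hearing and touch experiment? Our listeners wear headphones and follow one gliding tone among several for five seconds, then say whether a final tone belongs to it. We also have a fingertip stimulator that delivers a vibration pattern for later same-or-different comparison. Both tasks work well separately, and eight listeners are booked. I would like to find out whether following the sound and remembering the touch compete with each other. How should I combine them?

Most people would deliver the vibration, play the tones during the delay, and test touch last. The touch memory must then survive a whole listening task, which may take priority. Listening can appear cost-free despite real competition, even if it is calibrated and reported first.

Align the two tasks instead. Deliver the vibration while identifying the target tone. Let the tones glide while the pattern is retained. Present the probe tone and comparison vibration simultaneously, and only afterwards display a randomly chosen instruction to answer about sound or touch. Take just that response.

Run single-task blocks with identical stimulation, telling listeners what to ignore. Calibrate each task individually to 70%, allowing for practice, and collect roughly 250 responses per task and condition. Each cost is logit(single) − logit(dual), using logit(p) = ln[p/(1−p)] for proportion correct.

The limited evidence for this approach comes from vision, so pilot whether both cues and both probes are perceptible together, and examine each listener. Mutual costs would show competition without separating encoding from maintenance.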